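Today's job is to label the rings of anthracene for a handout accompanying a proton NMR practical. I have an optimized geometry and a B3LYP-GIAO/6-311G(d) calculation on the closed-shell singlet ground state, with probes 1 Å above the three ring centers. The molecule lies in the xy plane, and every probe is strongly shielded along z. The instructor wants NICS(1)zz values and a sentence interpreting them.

Is there a reason to distrust the functional here? The trouble with small acenes arises in the lowest triplet, where unrestricted B3LYP inflates antiaromaticity enough to mislabel a nonaromatic ring. That would call for CASSCF or a comparison with UHF. My calculation describes the closed-shell ground state, so that bias does not apply and the ordinary reading will do.

I'll reverse the sign of σzz at each probe and tabulate the results, mentioning benzene's roughly −27 ppm for scale. All three are clearly negative, so the handout will call all three rings aromatic.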